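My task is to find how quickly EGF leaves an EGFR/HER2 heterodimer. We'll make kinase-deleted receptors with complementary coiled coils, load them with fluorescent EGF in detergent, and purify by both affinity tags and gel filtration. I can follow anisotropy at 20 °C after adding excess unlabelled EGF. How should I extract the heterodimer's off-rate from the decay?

The decay will sum everything in a fraction chosen by size, and different assemblies can fall in the same size window. A compact or dissociating six-subunit protein can leave a column just where four subunits are expected, and be accepted because four was the published answer.

My expected answer is EGFR/HER2, but EGF drives EGFR to pair much more strongly with itself. Each homodimer can carry two labelled ligands against the heterodimer's one, so an equal mixture could owe two thirds of its signal to the wrong complex. If homodimers hold EGF longer, I'd attribute their grip to the heterodimer.

Such a mixture is possible with these very constructs, despite the coils and three purification steps. How it survives is unexplained, and the ratio is too thinly supported to borrow. I'll measure moles of EGFR per mole of HER2 by quantitative mass spectrometry before fitting anything. Calling that R, the heterodimer fraction is 2/(R + 1), provided nothing else is present. Then I'll record an EGFR-only decay to constrain the homodimer component.

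I'll also replace EGFR precursor residues 266–281, the dimerization arm, with a flexible linker, since this breaks up homodimers but spares pairing with HER2. The variant isn't validated for this purpose and might itself alter EGF release, so I'll recheck its composition and compare its decay with my corrected wild-type estimate.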